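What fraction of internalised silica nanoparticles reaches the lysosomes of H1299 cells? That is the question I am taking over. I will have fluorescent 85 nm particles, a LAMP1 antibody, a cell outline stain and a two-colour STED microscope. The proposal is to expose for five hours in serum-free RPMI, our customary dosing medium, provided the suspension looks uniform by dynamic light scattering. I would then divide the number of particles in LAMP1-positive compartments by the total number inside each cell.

This fraction is made of two counts, so I first need countable particles. On A549 cells, silica given without serum forms micrometre-sized clumps despite a good scattering result. They saturate the STED detector, lowering the excitation hides single particles, and watershed has no dips to work with. If that happened here, a whole clump might score as one object while lone particles went missing, and neither count would mean much.

1. I will expose in medium with 10% fetal bovine serum, as nothing in our question demands leaving it out. It gives discrete spots on A549 cells. I suspect that adsorbed protein is responsible, but separate spots are what I need, however they come about.

2. I will disperse the particles freshly and begin near 9 × 10¹⁰ particles/mL, about 50 µg/mL at this size, for five hours. Another dose may turn out to suit us better, but high ones clump even with serum.

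3. I cannot assume that H1299 cells in RPMI will match A549 cells in DMEM. I will therefore expose coverslips with and without serum and examine both at identical low-power confocal settings. Discrete, unsaturated spots on the cells are my condition for going on.

4. If there are clumps in serum, I will try less silica and look again to see whether it helped. As long as they remain, I can offer only a qualitative confocal description.

5. With samples that pass, I will stain for LAMP1, acquire STED stacks and segment the spots. For each cell, I will divide the objects in LAMP1-positive compartments by all internal objects.

6. I will call this a fraction of objects, since a spot can hold more than one particle, and state that it describes exposure in serum. It cannot be used as a figure for serum-free trafficking.

I am changing the proposal to RPMI with serum and seeding the paired coverslips first.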